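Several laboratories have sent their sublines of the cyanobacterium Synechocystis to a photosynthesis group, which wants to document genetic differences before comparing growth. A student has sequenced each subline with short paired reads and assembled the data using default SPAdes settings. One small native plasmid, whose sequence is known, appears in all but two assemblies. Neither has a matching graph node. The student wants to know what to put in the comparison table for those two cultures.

Contigs and the final graph both descend from one simplification of the reads, which can delete a whole plasmid. A blank in both therefore has two explanations: the reads lacked the plasmid, or assembly discarded it. Only returning to the reads separates these.

It follows that the student should map them to the plasmid alongside each subline's assembly. A discarded plasmid will be covered almost end to end, with a plasmid-to-chromosome depth ratio like that of known carriers, and counts as present. Ample reads without plasmid-specific coverage justify writing "not detected in the reads".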